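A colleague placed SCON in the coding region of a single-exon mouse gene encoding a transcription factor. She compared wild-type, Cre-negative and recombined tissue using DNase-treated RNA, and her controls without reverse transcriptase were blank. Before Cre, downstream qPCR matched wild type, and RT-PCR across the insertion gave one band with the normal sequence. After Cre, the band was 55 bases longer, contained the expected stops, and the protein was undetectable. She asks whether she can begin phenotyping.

Her validation supports going ahead. The concern with this kind of cassette arises when it splits an exon that has another exon after it. Its donor can then splice to that next exon, removing the host exon's downstream portion from some RNA before Cre and nearly all RNA afterwards, while a distant assay keeps counting the damaged messages. That outcome varies among alleles and its frequency is unknown. In such genes, one checks the junction with the next exon and picks a site where skipping would shift the frame.

This gene has only one exon, so there is no downstream native acceptor for the donor to use. Skipping of that kind is not expected, and there is no next-exon junction to assay.

Her results can be read in the usual way. The normal sequence and abundance before Cre indicate clean removal of the cassette. The longer product afterwards is the intended remnant, and the missing protein confirms the knockout. Her blank controls argue against genomic DNA as the source of the signal. She can start phenotyping with her usual controls.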